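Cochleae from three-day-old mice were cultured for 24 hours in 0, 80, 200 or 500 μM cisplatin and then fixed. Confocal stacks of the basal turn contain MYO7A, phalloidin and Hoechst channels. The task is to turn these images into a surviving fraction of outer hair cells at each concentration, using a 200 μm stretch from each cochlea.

The natural first move is to count MYO7A-positive cells. That gives M = pN, where N cells remain and a fraction p stain detectably. M therefore measures survival only when p is near one.

At 500 μM, p can approach zero while N barely changes, probably because cisplatin stalls translation. A day after washout, p is nearly one again, so M climbs without any new cells.

Measure N directly instead. Count phalloidin-labeled bundles or cuticular plates overlying intact Hoechst-stained nuclei, whatever their MYO7A brightness. The surviving fraction is N(treated)/N(control).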